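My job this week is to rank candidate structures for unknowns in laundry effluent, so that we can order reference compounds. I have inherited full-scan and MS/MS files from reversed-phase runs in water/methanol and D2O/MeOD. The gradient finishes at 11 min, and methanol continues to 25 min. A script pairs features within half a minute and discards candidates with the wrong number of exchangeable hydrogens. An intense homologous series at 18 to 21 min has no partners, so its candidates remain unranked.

The unpaired series elutes seven to ten minutes into the methanol hold. In laundry effluent, that suggests surfactants with polar heads and long apolar tails, which can run up to about 10 min earlier in deuterated solvents. The script probably looked in the wrong place, and any ranking depends on repairing those pairs.

Before requesting a longer run, I will search the deuterated full scans from 9 to 25 min, starting with sharp, crowded peaks at 11 to 14 min. For each plausible hydrogen count n, I will extract the normal m/z plus (n−1) × 1.00628 in negative mode, or plus (n+1) × 1.00628 in positive mode. I must exclude carbon-13 peaks, 0.0029 Da below a single deuterium shift.

The homologues should move consistently and give corresponding fragments. If their MS/MS was missed, I will reacquire with the wide window. Support for this shift is mostly from anionic surfactants on one column type, so I will check a late standard in both eluents. Only confirmed counts will be used to eliminate structures.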